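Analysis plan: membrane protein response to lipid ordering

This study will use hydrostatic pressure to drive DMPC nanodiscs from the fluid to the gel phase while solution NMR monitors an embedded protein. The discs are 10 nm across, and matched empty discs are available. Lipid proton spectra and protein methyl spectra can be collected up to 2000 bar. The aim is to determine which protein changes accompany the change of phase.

All phase assignments will come from the loaded discs. Pure-lipid and empty-disc boundaries could mislabel a wide pressure interval, because one small protein can raise the midpoint by about 600–650 bar, comparable to a 10 °C fall in melting temperature.

We will plan with P ≈ 60 bar/°C × (T − 25 °C) + 625 bar, which places the midpoint near mid-range at 31 °C. This estimate derives from a single system and will be used only between 25 and 35 °C.

To establish the actual offset, both samples will be measured in 100 bar increments with 15-minute equilibrations. Each midpoint will be the sigmoidal inflection in acyl-chain intensity. We will accept it only if it rises with temperature and is absent with a low-melting unsaturated analog.

Methyl changes will be compared with the loaded curve, and population transfer to second peaks will be assessed before losses are attributed to relaxation. Beyond the transition, we will report outer lipids as gelled and the two innermost shells as probably fluid-like, noting that this distinction rests on scaffold-free simulations.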